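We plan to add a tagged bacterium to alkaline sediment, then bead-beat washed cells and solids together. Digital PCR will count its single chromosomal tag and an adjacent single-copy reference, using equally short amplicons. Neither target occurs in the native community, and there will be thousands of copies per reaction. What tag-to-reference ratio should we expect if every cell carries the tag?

Native bacteria won't inflate either count, since they lack both targets.

What catches my eye is that you are breaking cells among particles, which may bind the released DNA or cushion the cells. In sediment, including solids can cost more DNA than their attached cells supply. Labs differ on this, so anyone measuring absolute abundance should check with whole-cell spikes whether separating cells first does better.

To mislead you, however, the loss would have to favour one target. Yours sit side by side on the same chromosome. An unbroken cell withholds both, and a particle has no reason to take one in preference. Even if nine tenths of the DNA disappeared, both counts would fall together.

Expect a ratio close to one, within counting error. Extract cells and solids together as planned, measure both targets in the same eluate, and divide.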